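Preparation is itself a stimulus to living material. The engineered human cell line BeHAPe, probably owing to an accidental mutation, answers pipetting or fresh medium by pushing out membrane blisters. These hinder electrical recording, so workers handle the cells gently and pick smooth ones.

Other reactions are invisible. Tissue is often broken into single cells on ice to keep its RNA unchanged for sequencing, yet the chilled cells still transcribe stress genes, exaggerating their native expression. Both procedures create features that the undisturbed cells lacked.

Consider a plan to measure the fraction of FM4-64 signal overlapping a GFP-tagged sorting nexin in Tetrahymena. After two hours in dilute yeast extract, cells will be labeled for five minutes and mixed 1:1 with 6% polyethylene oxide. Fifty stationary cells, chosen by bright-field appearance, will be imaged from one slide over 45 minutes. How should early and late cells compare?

The step meant to hold the specimen steady acts on it throughout, so later observations are likely to include more of its reaction. Like chilling, immobilization seems merely to preserve. Like pipetting, it can leave a visible sign: apparent multivesicular phagosomes, possibly a stress response, which accumulate FM4-64. Affected cells become commoner under the coverslip, particularly in polyethylene oxide. Late scores should therefore be depressed if the bodies lack the nexin, and may be raised if they carry it or autofluoresce. Either drift could be misread as normal transport.

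Selection must use the dye channel, because affected cells can look healthy in bright field. Set a slide lifetime from a pilot and remount often. With GFP concealed, examine each cell at all depths, recording and quantifying only those with few or no multivesicular bodies. Then plot overlap and rejection rate against time since mounting.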